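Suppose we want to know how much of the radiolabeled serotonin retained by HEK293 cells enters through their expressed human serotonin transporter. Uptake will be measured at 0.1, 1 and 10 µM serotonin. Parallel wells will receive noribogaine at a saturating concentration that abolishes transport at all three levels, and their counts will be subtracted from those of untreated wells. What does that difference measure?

At serotonin concentration S, untreated wells contain transported label T(S) plus background B(S). Wells with inhibitor at concentration I contain f·T(S) + B(S), where the surviving fraction for a simple inhibition curve is f = 1/(1 + I/IC50). Subtraction therefore gives T(S)(1 − f).

Potency enters only through f. When I is near IC50, this matters. Although noribogaine leaves KM looking unchanged, its IC50 falls some threefold when high serotonin is present through preincubation and uptake. Predicting partial inhibition would thus call for curves at low and high substrate, with and without substrate preincubation.

Here, however, the dose abolishes transport at every serotonin level. If I is 100 times IC50, f is about 0.01, and tripling the potency makes it about 0.003. Either way, 1 − f is effectively one, and the difference equals T(S). Extra inhibition curves would not alter the answer.

Subtract the noribogaine wells from the untreated wells at each matching serotonin concentration, and report the difference as transporter-mediated uptake.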